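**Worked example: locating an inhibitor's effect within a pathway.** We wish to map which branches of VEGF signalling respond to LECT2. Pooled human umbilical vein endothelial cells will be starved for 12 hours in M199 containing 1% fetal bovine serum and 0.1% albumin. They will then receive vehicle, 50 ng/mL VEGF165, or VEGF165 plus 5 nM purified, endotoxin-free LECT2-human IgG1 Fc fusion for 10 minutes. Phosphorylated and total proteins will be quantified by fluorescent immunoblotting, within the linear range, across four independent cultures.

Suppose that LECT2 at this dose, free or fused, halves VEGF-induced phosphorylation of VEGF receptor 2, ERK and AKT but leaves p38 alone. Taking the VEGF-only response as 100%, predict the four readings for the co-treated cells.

Fc fusions are convenient ligands so long as the responding cells ignore the tag. That assumption can fail with monocytes or macrophages, whose Fcγ receptors can feed into ERK and AKT, so it is fair to ask whether the IgG1 portion could produce an effect here that would be credited to LECT2. It would have to shift a strong VEGF response by tens of percent within ten minutes. Cultured umbilical vein endothelial cells express little or no classical Fcγ receptor, and their neonatal Fc receptor is mainly a recycling receptor that binds in acidic endosomes. At 5 nM, unaggregated Fc therefore has no plausible route to an effect of that size. The premise that free and fused LECT2 act alike also rules out a meaningful contribution from the tag or from the dimerisation it imposes.

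The blot itself relies on the cells having a low resting signal and responding within the sampling time. Endothelial cells tolerate complete serum withdrawal poorly, and the stress could raise p38 phosphorylation enough to obscure its induction. However, 12 hours in 1% serum with albumin is a conventional compromise, and the vehicle lane measures whatever background remains. Ten minutes of 50 ng/mL VEGF165 is suitable for detecting all four responses, even though their peaks do not coincide exactly. Total protein levels will barely change in that time, so they provide sound denominators.

The co-treated cells should therefore read about 50% for phosphorylated VEGF receptor 2, 50% for ERK, 50% for AKT and 100% for p38. These figures refer to phosphorylated-to-total ratios with the vehicle baseline subtracted. Without subtraction, the three inhibited readings would be somewhat higher, for example 60% if the baseline were one fifth of the VEGF-only signal.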